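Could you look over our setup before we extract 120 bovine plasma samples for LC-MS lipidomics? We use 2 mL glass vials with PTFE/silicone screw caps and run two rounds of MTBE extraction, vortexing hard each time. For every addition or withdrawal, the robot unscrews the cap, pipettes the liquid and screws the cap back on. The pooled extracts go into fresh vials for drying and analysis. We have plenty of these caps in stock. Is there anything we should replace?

Your robot unscrews the caps, so the septa are never pierced and the MTBE meets an intact PTFE face. Silicone becomes a major source of polysiloxanes when repeated needle punctures fracture that face and vortexing drives solvent into the backing. In that case I would recommend plain PTFE discs with a conical, side-port needle. Your procedure leaves the barrier whole, so there is no reason to change. Use the caps you have, include your routine process blank and internal standards, and go ahead with the 120 samples.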